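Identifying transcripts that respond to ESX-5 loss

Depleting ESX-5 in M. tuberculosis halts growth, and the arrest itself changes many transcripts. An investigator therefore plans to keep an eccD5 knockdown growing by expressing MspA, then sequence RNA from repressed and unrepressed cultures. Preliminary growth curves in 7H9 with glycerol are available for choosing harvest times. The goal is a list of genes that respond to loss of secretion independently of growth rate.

Establish rescue in medium with no added copper or zinc before choosing any harvest time. At its normal 7H9 concentration, either metal can inhibit the porin-bearing knockdown, so the gene list could mix secretion effects with metal stress and delayed growth. Withholding copper alone leaves zinc inhibition in the samples. Even the unrepressed reference may be affected, although wild type expressing MspA looks healthy.

Build the broth from its components, initially omitting iron as well, with 0.5% glycerol and 0.01% tyloxapol and no albumin or Tween. Expect lower yields. If there are too few cells for RNA extraction, supply 40 mg/L ferric ammonium citrate, which is tolerated.

Repeat the curves with empty-vector and wild-type controls. Proceed when the repressed porin culture tracks the unrepressed controls, the repressed vector culture remains inhibited, and growth requires glycerol. Verify EccD5 depletion and retention of the lipid PDIM, then harvest at matched exponential densities from a single medium.

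Support for this precaution is limited to one conditional strain, so include separate additions of each metal in the pilot curves.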